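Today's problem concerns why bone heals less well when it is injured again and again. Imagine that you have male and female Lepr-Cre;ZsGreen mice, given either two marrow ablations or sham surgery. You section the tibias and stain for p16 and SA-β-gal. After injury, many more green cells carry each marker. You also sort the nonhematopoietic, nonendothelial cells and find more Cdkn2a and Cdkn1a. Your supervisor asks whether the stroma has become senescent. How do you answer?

A lineage reporter stays on when a cell changes its identity. Repeated injury pushes stromal cells to become adipocytes, so the new fat is green too, and it can hold most of both markers. You may not notice, because a fat cell's thin rim and squashed nucleus resemble the stromal cell next door. Nor will the transcripts tell you. That sorted fraction is a mixture, and most mature adipocytes were lost while you prepared it.

So first, and this matters most, stain each marker together with perilipin, which outlines fat droplets, and LepR antibody, which reports present stromal identity. Use adjacent sections if you run out of channels. Follow each positive nucleus through a z-stack to find its owner.

Second, put every green cell into one of three bins: adipocytes, LepR-positive stroma without perilipin, or anything else.

Third, for each bin in each mouse, count all cells per marrow area, N, and positive cells per area, P. Divide P by the sum of P over all bins. That share tells you where the signal lives. Then divide P by N. That rate tells you how often the cell type is positive.

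Fourth, compare N and the rate with shams, keeping the sexes apart, since females can accumulate more fat and more positive cells. Extra adipocytes at the same rate mean that the composition changed. To argue for stromal senescence, you need at least a higher rate in the stromal bin.

Fifth, if you can, check separate p16-creER reporter mice. Give tamoxifen two days before harvest, then stain for perilipin and LepR.

If fat dominates, tell your supervisor that the markers rose mainly in Lepr-lineage adipocytes. Do measure it, because the evidence comes from a single injury model. A stromal minority could still be senescent, and staining proves neither that adipocytes are functionally senescent nor that they hinder healing. Unstained stroma can also fail, so test colony formation and osteogenesis separately.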